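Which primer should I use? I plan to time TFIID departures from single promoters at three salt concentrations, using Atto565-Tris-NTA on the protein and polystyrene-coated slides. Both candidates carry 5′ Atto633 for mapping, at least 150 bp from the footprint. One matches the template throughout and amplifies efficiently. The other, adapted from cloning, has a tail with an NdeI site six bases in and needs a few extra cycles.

**Best answer:** Most people would worry about FRET, but 150 bp is far beyond its range. What matters is that your position marker stays exposed during binding. Any attachment brings its own charge and surface, which can change how partners treat its carrier. A FLAG tag, for instance, can stop the enzyme ProcM from forming rings in a peptide, possibly because of its charge.

Your attachment may gain a partner instead. Atto633 can attract Atto565-Tris-NTA, although how strongly is unknown, so you could mistake the salt dependence of dye sticking for that of TFIID.

Take the second primer and cut the dye off, since bleached remnants may also stick. Confirm that NdeI cuts only once. Save the positions, digest with the lasers off and the stage still, and wash. Discard spots that remain bright, then add TFIID and time events at the saved coordinates.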